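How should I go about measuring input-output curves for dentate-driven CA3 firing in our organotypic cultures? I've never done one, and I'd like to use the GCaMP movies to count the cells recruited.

Stimulate the granule cell layer at increasing currents and plot the fraction of CA3 cells responding at each. The main difficulty is that organotypic CA3 is very recurrent, so a few dentate-driven cells can recruit the rest, and GCaMP is too slow to separate the two.

I'd start in ACSF with 4 mM calcium and 4 mM magnesium, plus 50 µM D-APV, at about 32°C, leaving inhibition intact. This reduces polysynaptic spread, although it also raises firing threshold. Using a small bipolar electrode and 100 µs pulses, find the range in a pilot culture, then choose about eight currents, perhaps spanning 10 to 300 µA. Give five to ten trials of each in shuffled order, 30 seconds apart, including some with no stimulus. Single mossy fibre inputs often fail to fire their targets, so if responses are sparse, use three pulses at 20 Hz throughout.

Image at 20 to 50 Hz, draw somatic ROIs and subtract local neuropil, since mossy fibre signals can contaminate them. Count a cell if it exceeds three baseline standard deviations within about 200 ms on at least half the trials, and check false positives on the blank trials. A final high potassium application gives you the number of viable, expressing cells as a denominator. Fit a sigmoid per culture and report the half-maximal current, slope and plateau.

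In the first few cultures, put a field electrode in CA3. Late discharges, or a jump from a few cells to nearly all, indicate network bursts, so analyse those trials separately. Responses should largely disappear in 1 µM DCG-IV, supporting a mossy fibre origin. Cells still responding in 10 µM NBQX plus APV are being stimulated directly or antidromically, so exclude them, and move the electrode away from the hilus if they are common.

Repeat one middle current throughout to catch drift, and match culture ages, because sprouting changes the curve.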